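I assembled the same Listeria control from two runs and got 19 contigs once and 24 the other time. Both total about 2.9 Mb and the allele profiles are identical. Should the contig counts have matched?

No, contig counts needn't match, and 19 versus 24 is ordinary variation between runs. A total of 2.9 Mb is right for Listeria, and identical allele profiles show that the typing is reproducible.

Short-read assemblies break at repeats, such as the rRNA operons, and wherever coverage dips. Each library has slightly different fragment sizes and depth, so the breaks move and a few small contigs come and go.

For your control record, these are more useful than an exact count:

1. Coverage should meet your usual minimum, commonly 30 to 50-fold.
2. Total length should stay close to the known size of the strain.
3. At least 95% of core loci should be called, and a good control usually exceeds 98%.
4. Allele calls should agree with previous runs, as yours do.

When logging contig counts, use the same minimum length each time, such as 500 bp, because tiny fragments can inflate the number. A jump into the hundreds, particularly with a larger assembly or more missing loci, would justify checking for contamination or a poor library. Nothing you describe suggests that, so accept both runs and carry on.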